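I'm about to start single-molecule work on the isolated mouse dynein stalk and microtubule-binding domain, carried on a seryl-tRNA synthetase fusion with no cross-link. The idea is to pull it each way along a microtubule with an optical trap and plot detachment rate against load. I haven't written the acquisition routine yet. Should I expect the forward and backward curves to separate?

That depends on the routine you write. With square-wave trap jumps, expect faster release forward than backward. With slow ramps, expect no detectable separation. The forward rate is the one that changes, so either assay alone would give you an incomplete picture. Sudden loading may affect the bond, although differences in sampling or analysis could also account for this.

Program both, and use a single preparation. In ramp mode, leave the trap fixed while the stage travels each way, loading at a nominal 5.6 pN/s. About 0.025 pN/nm and 225 nm/s suits a weak binder. Analyze attachments that start from zero force, taking the actual loading rate r from a line through their last 200 ms. For forces above 0.5 pN, use k = rp/S, with p the probability density of rupture forces and S the fraction surviving to that force.

Ramp ruptures will cluster around 1 pN, so include small jumps or you will have too little overlap to decide anything. Overlay each direction's rates at shared, well-populated forces, and report a mismatch as protocol-dependent asymmetry with both datasets shown.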